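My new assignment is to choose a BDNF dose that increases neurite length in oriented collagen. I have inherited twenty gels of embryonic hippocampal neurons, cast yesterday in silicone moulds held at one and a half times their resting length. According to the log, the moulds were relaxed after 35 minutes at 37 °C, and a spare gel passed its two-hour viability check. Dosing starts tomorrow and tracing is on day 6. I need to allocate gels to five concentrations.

Those 35 minutes mean the collagen was solid when the moulds shortened. Most of these neurons may be dead by day 3 despite passing the early check, leaving me a dose curve drawn from scarce survivors. I will recast before allocating anything, relaxing each mould as fibrils first form, roughly five minutes after loading at room temperature, and warming it afterwards. That timing preserves survival even at this stretch. Since the delayed loss is only qualitatively documented, I will stain old, new and unstretched gels when each is three days old.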